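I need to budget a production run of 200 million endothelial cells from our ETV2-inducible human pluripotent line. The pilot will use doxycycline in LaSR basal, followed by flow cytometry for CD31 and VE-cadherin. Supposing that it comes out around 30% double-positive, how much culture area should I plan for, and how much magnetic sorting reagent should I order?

Switch the induction to plain DMEM/F12 without insulin before you price anything. With ETV2, that change from LaSR basal roughly triples the double-positive fraction, to around nine cells in ten or better, without replating. A budget built on 30% would treat a limitation of the medium as a property of your line, and could pay for sorting you don't need.

1. Prepare one batch of cells in a single maintenance medium. Seed pilot wells at 100,000–300,000 cells/cm². ETV2 converts efficiently near confluence in DMEM/F12.
2. Induce in plain DMEM/F12, with LaSR basal and mTeSR alongside for comparison. Keep added growth factors constant and include uninduced wells. Leave insulin-containing supplements out of the DMEM/F12, because insulin lowers conversion.
3. Replate a subset from each medium on day 2, noting the fraction carried over. It isn't known whether this adds anything for ETV2, so let the pilot decide whether it earns the labor.
4. Harvest some undisturbed wells on day 3, which is a workable production endpoint, and compare all conditions on day 5. Count viable cells, score VE-cadherin, CD34 and CD31 separately, and record the CD31/VE-cadherin double-positive fraction.
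5. Calculate yield per starting cm² as viable count × double-positive fraction ÷ area originally seeded. For replated wells, also divide by the fraction carried over. A condition that improves only the percentage can save sorting, but it won't save flasks.
6. Choose the simplest condition that gives good yield at the purity you need. If it meets your specification unsorted, remove the beads from the budget. Otherwise, measure recovery in a small sort.
7. Calculate production area as 200 million ÷ (yield per cm² × sorting recovery), using a recovery of 1 for unsorted cells.

Add your normal margin for handling losses, and order flasks and any sorting reagent from those figures.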